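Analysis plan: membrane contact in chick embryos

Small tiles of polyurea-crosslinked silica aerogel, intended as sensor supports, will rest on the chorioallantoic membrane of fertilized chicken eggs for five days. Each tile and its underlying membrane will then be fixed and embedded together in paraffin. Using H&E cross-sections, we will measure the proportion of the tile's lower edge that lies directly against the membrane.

This measurement requires the tile to stay on the slide, so we will use egg albumin-coated glass to carry it through staining and coverslipping. Standard adhesive slides (silane, Superfrost or poly-L-lysine) tend to release this aerogel soon after staining begins, even when it has embedded and sectioned well. That would leave membrane beside empty space, with no tile edge to trace. Experience with albumin is limited and may not transfer to this preparation, so we will first compare a pilot slide before dewaxing and after coverslipping to confirm retention.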